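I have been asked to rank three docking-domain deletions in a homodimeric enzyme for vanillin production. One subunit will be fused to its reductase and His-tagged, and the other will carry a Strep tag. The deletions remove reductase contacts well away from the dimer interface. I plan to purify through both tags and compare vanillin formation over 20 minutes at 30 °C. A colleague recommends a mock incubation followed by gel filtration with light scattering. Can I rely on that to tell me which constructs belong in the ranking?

The essential step is to hold every construct in reaction buffer, at reaction concentration, for 20 minutes at 30 °C, and only then gel-filter it and identify its peaks. Two tags tell me only what was together at capture.

Without this, I could end up ranking mixtures. In tethered MglA–MglB, removing the partner-binding region from the fused MglB subunit partly breaks up the complex, although the region is outside the dimer interface. Free full-length dimers appear, along with assemblies of about double the intended mass. GDP release still looks nearly normal, while hydrolysis is clearly impaired. My fusion might or might not do likewise, but I am making the same sort of cut.

Light scattering does detect this kind of breakup, so I can use it to decide which rates to interpret. It won't repair a construct or tell me which species in a mixture makes the vanillin.

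For each deletion, I'll build the fused-side, free-side and double versions, alongside the tethered wild type and untethered controls. After Ni-NTA, I'll load a 5 ml StrepTrap, elute twice with 5 ml of 2.5 mM desthiobiotin, and run both fractions on a gel. More Strep-tagged subunit in a mutant's late fraction than in the wild type's will be an early warning.

For a first look at masses, I'll inject 110 μl at about 5 mg/ml onto Superdex 200, provided the fusion fits its range. The deciding sample is still the one held at reaction concentration. If that is too dilute for scattering, I'll check the subunit ratio of each peak on a gel. Position alone won't do, since different species can coelute. I'll also compare each mutant with the tethered wild type in a second assay, such as electron transfer.

I will rank the constructs that stay whole and list the others separately as mixtures, however much vanillin they make.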